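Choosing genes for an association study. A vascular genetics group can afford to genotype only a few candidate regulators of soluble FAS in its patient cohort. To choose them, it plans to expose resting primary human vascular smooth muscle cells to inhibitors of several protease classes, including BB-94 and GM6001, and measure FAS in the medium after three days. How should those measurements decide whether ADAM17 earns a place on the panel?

If the inhibitors have little effect, test ADAM17 by knockdown before fixing the panel. In these cells, BB-94 and GM6001 suppress soluble FAS poorly, yet depleting ADAM17 lowers it. A panel chosen from drug responses alone could therefore omit a contributor, and no later analysis of the chosen genes would restore it.

Use two independent shRNAs in separate cultures, with a non-targeting control. After selection and recovery, verify protein loss by western blot, collect medium over 72 hours, and divide the FAS ELISA value by cell number. Cellular FAS does not measurably accumulate, so the medium is the necessary readout. Accept a negative only if the treatment suppresses a known ADAM17 substrate in the same samples.

This is a practical second test, without proof that it beats inhibitors under matched conditions. It also leaves the mechanism open, since the drugs might miss true cleavage or knockdown might act indirectly. A regulator of either kind suits an association study. If both shRNAs reduce release, put ADAM17 on the panel.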